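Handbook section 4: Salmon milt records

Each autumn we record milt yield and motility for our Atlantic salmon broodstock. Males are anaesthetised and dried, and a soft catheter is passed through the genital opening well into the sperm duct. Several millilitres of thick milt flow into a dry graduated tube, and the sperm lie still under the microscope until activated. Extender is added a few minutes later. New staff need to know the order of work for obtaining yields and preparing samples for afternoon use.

Collect dry, measure and then dilute. That order causes trouble in fish such as Senegalese sole, whose narrow pore makes catheterisation difficult and urine practically unavoidable. Urine appears to activate their sperm early, so their milt is drawn directly into extender. Our catheter takes milt from inside the duct, bypassing urine, and the stillness of the sperm before activation agrees with this. Our routine therefore needs no change.

1. Use a clean, dry catheter and tube for each male, because stray water activates salmon sperm.
2. Seat the catheter in the duct before pressing gently, so that only milt enters it.
3. Read the volume from the tube. Nothing has been added, so this is the yield.
4. Add the usual salmon extender and record the dilution, so that counts can be converted back to the original milt.
5. Keep the sample chilled to slow its decline.
6. Read motility in triplicate at a fixed time after activation, and repeat before afternoon use, because even clean milt deteriorates in storage.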